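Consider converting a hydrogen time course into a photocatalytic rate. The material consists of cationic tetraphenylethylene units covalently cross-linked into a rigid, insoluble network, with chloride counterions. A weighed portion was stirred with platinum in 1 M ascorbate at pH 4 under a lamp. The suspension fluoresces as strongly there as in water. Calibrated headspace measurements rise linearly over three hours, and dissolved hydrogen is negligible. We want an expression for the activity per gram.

Fit hydrogen amount against time and divide the slope by catalyst mass. Each reading gives n = xPV/RT, where x is the hydrogen mole fraction and P, V and T describe the headspace. Steady illumination of a constant mass m gives n = rmt, so r = slope/m.

That reasoning can misrepresent flexible cationic dyes held together by ion pairing, because ascorbate can dissolve and deactivate them unless an anion such as iodide is added. Here covalent links restrain the emitters whichever anion is present. No aggregating salt is needed, and the ordinary rate stands.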